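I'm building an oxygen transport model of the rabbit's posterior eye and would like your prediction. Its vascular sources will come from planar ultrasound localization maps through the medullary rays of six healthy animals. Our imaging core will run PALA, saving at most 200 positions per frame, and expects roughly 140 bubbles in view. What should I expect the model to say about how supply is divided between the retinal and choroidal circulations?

With those inputs, it may assign essentially nothing to the retinal circulation, whatever the true division is. PALA capped at 200 detections per frame can remove all retinal vessels from a rabbit eye map, even with an expected count below the cap. Your model would inherit that omission, and it would be easy to accept because rabbits do depend heavily on the choroid.

Ask the core to do the following before you simulate anything.

First, have them process one set of raw frames twice, with removal of the cap as the only difference, and log detections per frame. Compare the retinal region with the vitreous, where there should be no vessels. If coherent branches appear above that background, the cap caused the omission. If nothing appears, they should investigate the filters, imaging plane, sensitivity and real perfusion.

Second, set the uncapped map aside once it has answered that question. It contains too many false localizations to quantify, and your model would treat them as oxygen sources.

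Third, request maps from a pipeline that resolves both beds with low background. With acquisition at 15.625 MHz and 1,000 frames per second, that means phase correlation registration, singular value decomposition filtering with an adaptive cutoff over 800 frames, and a 50 Hz high-pass filter. They should then subtract the standard deviation of vitreous intensity from the entire dataset, separate the flow directions, and localize using a 3 × 3 pixel Gaussian kernel. Tracking uses Kuhn-Munkres assignment, keeping tracks of 10 or more consecutive frames. Ask for the entire sequence, since the improvement cannot be credited to any single step.

Finally, inspect each animal's map for distinct retinal and choroidal vessels and a quiet vitreous. Build your source terms from those maps, and only then estimate the division of supply.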